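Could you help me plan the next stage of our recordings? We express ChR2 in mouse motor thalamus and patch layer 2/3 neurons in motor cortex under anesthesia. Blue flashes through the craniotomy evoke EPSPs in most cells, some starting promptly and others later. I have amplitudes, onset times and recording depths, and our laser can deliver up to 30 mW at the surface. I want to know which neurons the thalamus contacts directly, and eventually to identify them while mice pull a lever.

Counting every responder would overestimate connectivity, because some cells are driven through their neighbors. Borrowing the slice recipe of 1 µM tetrodotoxin (TTX) plus 4-aminopyridine (4-AP) could preserve that error, since so little TTX on the surface may leave deeper neurons firing. It also adds an unnecessary convulsant. With strong light in vivo, direct EPSPs survive TTX alone, presumably because the opsin depolarizes terminals enough to release transmitter.

1. Set the laser to about 20 mW in a spot about 400 µm wide. Deliver 2 ms pulses, singly and in short trains, and measure baseline amplitude and onset latency. Dimmer light can delay direct responses.
2. Apply 1 mM TTX alone to the surface. The millimolar unit is intended. Wait until current injection no longer evokes spikes.
3. Repeat the stimuli. Score persisting EPSPs as connected and vanished ones as having no detectable direct input.
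4. In some cells, confirm that topical 20 mM NBQX and 30 mM AP5 abolish the surviving response. Check histologically for ChR2-expressing cortical cell bodies, which could mimic thalamic input.
5. Collect roughly 15 cells and choose the pre-drug latency that best separates the groups. Expect direct responses to start within about 5 ms.
6. During lever pulling, classify cells by that cutoff, with identical illumination and no drugs. If the calibration groups overlap substantially, keep using TTX. Where possible, check that you recover a known connection pattern.

Support for this approach is limited to mouse motor cortex. The minimum TTX dose is unknown, and weak connections may be missed. Recalibrate for dimmer light, weaker expression or deeper cells. Should a known direct pathway fail in TTX, inspect illumination and expression before considering 4-AP.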